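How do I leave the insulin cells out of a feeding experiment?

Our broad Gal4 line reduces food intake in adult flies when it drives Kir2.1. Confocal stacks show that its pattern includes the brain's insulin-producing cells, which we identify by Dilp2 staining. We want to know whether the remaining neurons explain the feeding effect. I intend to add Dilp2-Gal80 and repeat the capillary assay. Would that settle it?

Best answer: It would only if that insertion makes enough Gal80 to block your driver in those cells. Using Dilp2 to identify them does not make its promoter the best suppressor. If some Kir2.1 remains, you could blame other neurons for an insulin-cell effect.

These cells also express Dilp3 and Dilp5, so consider Gal80 lines from those promoters, if you can obtain or build them. A co-expressed gene sometimes does better. In the ecdysis neurons of abdominal neuromeres 1–4, for instance, bursicon Gal80 lines block MIP-Gal4 more fully than CCAP-Gal80 does. I cannot predict the ranking for your driver.

Cross each candidate to your own Gal4 with UAS-mCD8-GFP, because suppressing Dilp2-Gal4 would not answer the question. Stain for GFP and Dilp2 at the age and on the diet used for feeding. Choose a line that clears GFP from all Dilp2-positive cells while leaving your targets labelled, and note anything it misses or additionally spares. Then measure intake with each Gal80, without it and in parental controls, reading the results alongside the images.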